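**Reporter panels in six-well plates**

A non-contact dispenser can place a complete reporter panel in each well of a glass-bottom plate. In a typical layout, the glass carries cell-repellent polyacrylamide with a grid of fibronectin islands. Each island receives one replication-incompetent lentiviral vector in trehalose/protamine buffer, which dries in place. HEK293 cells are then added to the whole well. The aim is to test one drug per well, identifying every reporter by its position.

Pipette the cells gently, in complete medium, straight onto the dry, unrinsed print. Rest the plate for 30 minutes at room temperature, then incubate it without changing the medium. Undisturbed vector stays largely where it was deposited, and the gel confines growth. Washing before or after seeding can increase mixing, possibly by sweeping vector or loosely attached cells onto nearby islands. Well walls give no protection to islands sharing a well. The evidence is limited and qualitative, so check your format by comparing fluorescence on vector-free islands in rinsed and unrinsed wells.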